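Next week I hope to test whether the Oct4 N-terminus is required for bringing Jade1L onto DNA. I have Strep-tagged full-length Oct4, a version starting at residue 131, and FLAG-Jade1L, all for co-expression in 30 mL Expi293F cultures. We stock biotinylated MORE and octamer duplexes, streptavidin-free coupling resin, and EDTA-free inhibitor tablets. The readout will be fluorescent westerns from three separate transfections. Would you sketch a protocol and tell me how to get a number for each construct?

The most important addition to your supplies is MG-132. Your shorter construct appears to be selectively lost from Expi293F lysate during incubation with DNA beads, and MG-132 appears to block that. With only cold and tablets, you could conclude that the N-terminus is required when the protein was just no longer there. Inputs collected before binding would not expose the mistake.

1. Transfect Jade1L with each Oct4 construct, and include a Jade1L-only culture each time, since it binds MORE beads weakly by itself.

2. Couple the MORE duplex to your resin. In Oct1-deficient mouse embryonic stem cell extracts, Jade1 comes down with Oct4 on MORE but not on the simple octamer.

3. Lyse with your tablets, and add 2 µL of 10 mg/mL MG-132 in DMSO per mL of lysate, giving 20 µg/mL. Treat all three lysates before they meet the resin, and supplement the dilution and binding buffers equally. Don't swap in a more selective proteasome inhibitor, because the proteasome is only a possible culprit and MG-132 also acts on calpains and cathepsins.

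4. Take inputs, bind for four hours at 4 °C in 100 mM KCl, and wash three times in the same salt.

5. Collect samples of the whole slurry at the beginning and end of binding, and probe for Strep and FLAG. A parallel portion given DMSO instead will show what the inhibitor contributes. If protein still disappears with MG-132, try a shorter incubation or other inhibitors first.

6. Calculate each construct's score as (bound Jade1L ÷ input Jade1L) minus that ratio for the Jade1L-only sample. Expect uneven inputs even with MG-132, because full-length Oct4 lowers Jade1L and the truncation does not.

7. Compare scores at similar Strep recovery and below saturation. If the truncation scores consistently lower, conclude that the N-terminus contributes to recruitment. If it scores as well as full-length, conclude that the region is not required here.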